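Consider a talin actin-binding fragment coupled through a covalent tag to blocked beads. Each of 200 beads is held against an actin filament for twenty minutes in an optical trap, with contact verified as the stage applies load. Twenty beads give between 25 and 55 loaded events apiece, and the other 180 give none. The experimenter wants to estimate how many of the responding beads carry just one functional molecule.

A firmly anchored molecule survives a pull and can bind again, whereas one adsorbed to the blocking layer is probably stripped away. This matters when some beads bind once and then fall silent. They inflate the active fraction, and one must exclude them from the active count and examine ligand-free beads incubated with the full fusion protein.

Here, every responding bead withstood at least 25 loadings. There are no one-off beads to remove, so the ordinary calculation applies to the counts as they stand.

The active fraction is f = 20/200 = 0.10. For random loading, mean occupancy is λ = −ln(1 − f), or about 0.105. The share of active beads with exactly one functional molecule is λexp(−λ)/f, about 95%. Roughly nineteen of the twenty should therefore carry one.

Proceed to lifetimes as usual, using beads that always let go in one step. Any with multistep releases remain in the active count, and their share should be compared with the predicted 5%. The estimate concerns binding units and does not establish that each is a monomer.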